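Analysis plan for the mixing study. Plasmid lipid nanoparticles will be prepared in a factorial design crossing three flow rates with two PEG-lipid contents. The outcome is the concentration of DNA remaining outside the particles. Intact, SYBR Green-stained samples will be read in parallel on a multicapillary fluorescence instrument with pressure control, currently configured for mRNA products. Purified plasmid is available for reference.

All capillaries will receive a neutral coating to suppress electroosmotic flow and will run in reversed polarity. The normal-polarity mRNA configuration is unsuitable because, under pressure, free plasmid overlaps stained particles and would confound the outcome. Development will begin at −10 kV and 0.6 psi forward pressure, values intended for a 50 µm, 40 cm capillary. Their ratio will be adjusted until free DNA clearly precedes the particles. Because transfer to this instrument is unproven, plasmid spikes and propanol disruption must confirm the leading peak before calibration against matrix-matched standards.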